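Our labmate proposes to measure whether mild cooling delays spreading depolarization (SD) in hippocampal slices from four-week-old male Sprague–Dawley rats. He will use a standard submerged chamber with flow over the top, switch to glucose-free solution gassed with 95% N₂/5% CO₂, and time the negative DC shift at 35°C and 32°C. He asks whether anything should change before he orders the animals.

The glucose-free, nitrogen-gassed solution is what matters here, because it means SD will be driven by energy failure. Species and chamber largely decide the yield when one waits for spontaneous SD in oxygenated 0 Mg²⁺/5 mM K⁺. There, submerged slices from young rats give little or none, and the choice is mice with flow on both sides.

Oxygen and glucose deprivation, however, reliably depolarizes rat slices in an ordinary submerged bath. He should order the rats, keep his chamber, interleave the temperatures and measure latency as proposed.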